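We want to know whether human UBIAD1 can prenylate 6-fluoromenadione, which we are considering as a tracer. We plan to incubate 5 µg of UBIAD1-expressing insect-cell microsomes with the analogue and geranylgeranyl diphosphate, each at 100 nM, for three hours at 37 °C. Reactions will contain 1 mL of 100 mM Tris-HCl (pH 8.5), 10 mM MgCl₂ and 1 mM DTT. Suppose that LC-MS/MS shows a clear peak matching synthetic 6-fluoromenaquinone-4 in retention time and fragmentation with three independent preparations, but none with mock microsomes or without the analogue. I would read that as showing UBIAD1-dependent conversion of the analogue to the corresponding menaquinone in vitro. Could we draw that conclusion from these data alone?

I start with 100 pmol each of analogue and prenyl donor in 1 mL, so the ceiling is roughly 46 ng of product. Even 1% conversion would give about 0.5 ng, a plausible amount for LC-MS/MS. A clear peak would not require unreasonable chemistry.

Before prenylation, the quinone presumably has to become the hydroquinone, which DTT or microsomal reductases could accomplish. It could also form thiol adducts, redox cycle at pH 8.5 or stick to the tube, while phosphatases could consume the donor. Those routes lower yield. They would complicate a negative result, but cannot create the supposed peak. Prior reduction also fits my claim, which concerns overall conversion and leaves the immediate substrate open.

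Could the analogue lose fluorine, or contain ordinary menadione? Either could yield ordinary MK-4, as could endogenous vitamin K in the microsomes. But MK-4 is about 18 Da lighter than the fluorinated product. Its epoxide is closer, yet still 2 Da lighter, and an isotope peak from it would have to reproduce both the retention time and fragmentation of my standard despite having a different ring structure. The reaction without analogue separately excludes a purely endogenous signal.

Next comes attachment of the side chain. Position 3 is the free carbon on the quinone ring, and prenylation there leaves the methyl and fluorine where they were. Attachment at oxygen or the methyl-bearing carbon would give a structurally different compound, which I would not expect to match on both criteria. The prenylated hydroquinone can then oxidize in air during work-up, giving exactly the menaquinone I am claiming.

Could the product arrive without UBIAD1? Contamination of the analogue stock, nonenzymatic coupling or host enzyme activity should also show in mock microsomes. Carryover from the standard would not be expected to track both UBIAD1 and analogue across three independent preparations. Microsomes might contribute some prenyl donor or a helper activity, but the conversion would still depend on UBIAD1, and I am claiming nothing about rate or tracer performance in cells.

None of these alternatives explains the pattern. Those data alone would support UBIAD1-dependent conversion of the analogue to 6-fluoromenaquinone-4 in vitro, and I would run the experiment as planned.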